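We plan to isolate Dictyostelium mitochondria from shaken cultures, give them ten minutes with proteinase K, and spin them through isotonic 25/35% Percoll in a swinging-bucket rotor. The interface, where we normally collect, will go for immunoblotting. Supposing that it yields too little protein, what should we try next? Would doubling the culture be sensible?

Before growing more cells, consider that you are stripping a particle's surface and then sorting it by density. A particle bands together with whatever clings to it, so losing light attachments makes it sink further. Your mitochondria could pass through the 35% layer, and you would blame the isolation for a yield that was lying underneath.

In Acanthamoeba, brief proteinase K treatment moves intact mitochondria from the 25%/35% interface to 35%/50%, probably by freeing buoyant membranes from other organelles. Dictyostelium may shift less or not at all, so test it. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25% isotonic Percoll, and spin digested and undigested portions at 42,000 g for an hour at 4 °C. Blot both interfaces for mitochondrial and contaminant markers, confirm integrity by protease protection, and collect wherever the digested mitochondria turn up.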